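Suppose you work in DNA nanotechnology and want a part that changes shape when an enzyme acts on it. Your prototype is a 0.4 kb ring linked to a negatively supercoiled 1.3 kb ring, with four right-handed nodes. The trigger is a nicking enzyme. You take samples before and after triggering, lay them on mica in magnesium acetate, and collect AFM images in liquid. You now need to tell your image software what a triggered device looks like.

You may want to tell it that triggered means open. On this surface, that could get your readout backwards, because nicking may make the device fold up.

Two things are going on. First, the untriggered device loses most of its plectonemes on landing. Its ΔLk = ΔTw + Wr stays fixed, but the strain moves into twist, which an outline does not reveal. So begin by imaging plain plasmids, nicked and supercoiled, in your buffer, and count the crossings that remain. Nickel would hold more writhe, but magnesium spreads crossings out for tracing.

Second, a right-handed link pushes the big ring toward positive writhe. Negative supercoiling pushes back. Nick the ring, and it is free to curl into a positive loop, wearing the small ring like a collar. If your plain plasmids kept few plectonemes, expect triggering to raise the clustered fraction.

Have the software count crossing regions and the arms emerging from each, and sort devices into open, taut, bow-tie, clustered and unclassified bins. Do that before any tracing filter, or you will throw away the very molecules that carry your signal.

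Check assembly separately, on devices whose crossings are well apart. Scan at 0.5–1 nm per pixel, and make sure ring lengths are within about 7% of design. Take a height profile along each duplex at every crossing. The larger full width at half maximum marks the upper one. Compute 1 − (smaller width / larger width), be suspicious below about 0.26, and tune that cutoff on crossings you have labeled yourself. With per-crossing accuracy p, you get all n right only about pⁿ of the time, so reverse the shakiest call and see whether the link type changes.

The evidence here is narrow, and the explanation leans on simulations fitted to images. Calibrate with samples whose nicking you have verified on a gel, and start afresh for left-handed links, much bigger rings or a more adhesive surface.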